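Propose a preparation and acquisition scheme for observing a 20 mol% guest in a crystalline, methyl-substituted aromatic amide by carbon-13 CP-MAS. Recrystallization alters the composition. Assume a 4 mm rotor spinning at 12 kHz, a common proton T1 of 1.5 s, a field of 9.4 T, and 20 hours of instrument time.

Model answer. Weak signals must be accumulated from a material that cannot be remade for convenience. Such work becomes impractical when recovery between repeats is very slow, because hardly any scans fit into the session. In a rigid amide with a T1 above 1000 s, this booking would allow only a few dozen, and dry milling with anhydrous copper(II) chloride would be worth trying to bring T1 down to about a second.

This solid already relaxes on that timescale, probably helped by its rotating methyl groups, so ordinary preparation is appropriate. Pack the neat powder, optimize cross-polarization and decoupling as usual, and set the recycle delay to 1.3 × 1.5 s, or about 2 s. Acquire for the full 20 hours, collecting roughly 36,000 scans.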